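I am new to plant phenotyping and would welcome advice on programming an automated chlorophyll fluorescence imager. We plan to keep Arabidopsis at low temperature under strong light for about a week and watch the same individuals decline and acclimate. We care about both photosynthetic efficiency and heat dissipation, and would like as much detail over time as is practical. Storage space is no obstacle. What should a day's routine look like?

Build the day around one measurement every 60 minutes. It is natural to sample as fast as the biology changes, but the tighter constraint is what cold plants tolerate. Saturating pulses given more often can markedly depress photosynthesis despite their tiny share of the light, and the effect resembles chilling damage.

After bringing the light up gradually, allow one acclimation day and one warm baseline day. Start each day with predawn Fo and Fm, giving Fv/Fm = (Fm − Fo)/Fm. The hourly readings give ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. To divide NPQ, pulse again for Fm″ after two minutes of darkness. The slow part is Fm/Fm″ − 1, and the remainder is fast. Resist extending that darkness, as it can become a stress itself.

The safe interval has not been pinned down, so verify yours. Give control plants the same conditions with only predawn readings, and compare daily Fv/Fm and a single closing ΦPSII. Slow down if your main plants do worse. Speed up only after a full-length pilot with your own pulses shows no cost.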